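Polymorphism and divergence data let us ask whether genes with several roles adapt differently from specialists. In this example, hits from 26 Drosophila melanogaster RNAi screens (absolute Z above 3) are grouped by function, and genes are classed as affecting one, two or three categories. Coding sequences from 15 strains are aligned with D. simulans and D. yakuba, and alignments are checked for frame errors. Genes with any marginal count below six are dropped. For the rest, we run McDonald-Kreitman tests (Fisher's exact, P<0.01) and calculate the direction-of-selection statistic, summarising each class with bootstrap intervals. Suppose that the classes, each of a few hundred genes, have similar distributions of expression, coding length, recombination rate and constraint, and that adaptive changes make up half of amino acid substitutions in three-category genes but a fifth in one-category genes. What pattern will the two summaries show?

Let's ask what the McDonald-Kreitman test needs. It was developed on Drosophila coding sequence, and it relies on modest divergence, roughly neutral synonymous changes and mostly neutral amino acid polymorphism. Our material fits reasonably well.

We might worry that longer genes supply more counts, and so pass both the filter and the significance threshold more easily. That would require a substantial length difference between classes, but ours have similar length distributions. Direction of selection also uses proportions, so length mainly affects its precision.

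What about mildly deleterious variants? They inflate amino acid polymorphism and pull the statistic down, but with similar constraint and recombination, both classes should shift similarly.

Now we can calculate Dn/(Dn+Ds) minus Pn/(Pn+Ps). For illustration, take a neutral nonsynonymous-to-synonymous ratio of 0.5. Half the substitutions being adaptive raises the divergence ratio to 1, giving about 0.17. A fifth raises it to 0.625, giving about 0.05.

So we expect both summaries to favour three-category genes. Their direction of selection will be clearly higher, probably with separate bootstrap intervals given hundreds of genes, even if deleterious variants push the one-category mean to zero or below. They will also include more significant cases of positive selection, though these will remain a minority because individual tests are weak at P<0.01.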